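Can a treatment change the measurement itself? One antibiotic test identifies dead bacteria by their permeability to a dye. With a dye enhancer, however, ampicillin can make resistant E. coli register as killed, possibly because mild wall stress lets dye in.

Likewise, destroying certain gene-activating cofactors can boost production of an introduced protein. If that protein's attachment to chromosomes is being measured, the surplus possibly disguises weaker attachment. Both treatments act on something the signal depends on.

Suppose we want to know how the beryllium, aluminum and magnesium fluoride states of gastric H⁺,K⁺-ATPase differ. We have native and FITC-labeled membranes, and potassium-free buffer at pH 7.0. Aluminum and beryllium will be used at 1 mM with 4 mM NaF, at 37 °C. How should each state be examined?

Fluorescence is convenient, but it exposes the reporter to each treatment, allowing interference to pose as biology. Here FITC emission is the vulnerable step, like dye entry or protein production. Aluminum fluoride suppresses it strongly, by an unproven mechanism, and would seem to create a distinct conformation.

This quenching appears nonspecific, and fluoride-free or unlabeled controls miss it because each lacks one participant. Examine the aluminum state by radiolabeled antagonist binding or structural methods. Use fluorescence for beryllium fluoride (about +7%) and magnesium fluoride (5 mM MgCl₂, 10 mM NaF; about −8%). Compare both with the true phosphoenzyme E2P, formed with 5 mM MgCl₂ and 5 mM phosphate (about +8%).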